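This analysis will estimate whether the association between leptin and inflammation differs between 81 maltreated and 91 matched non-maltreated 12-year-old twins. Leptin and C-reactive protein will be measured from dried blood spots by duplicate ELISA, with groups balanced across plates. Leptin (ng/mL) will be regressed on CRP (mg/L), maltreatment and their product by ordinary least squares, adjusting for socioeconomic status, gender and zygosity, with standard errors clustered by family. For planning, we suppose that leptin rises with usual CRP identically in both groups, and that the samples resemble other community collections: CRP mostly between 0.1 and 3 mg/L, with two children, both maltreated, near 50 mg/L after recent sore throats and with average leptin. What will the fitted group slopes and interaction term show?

Least squares weights each child's contribution to a slope by their squared distance from the group's mean CRP, so your two recently ill children matter enormously. If the other 79 maltreated children have a standard deviation of roughly 0.8 mg/L, they contribute about 50 to the sum of squares. The two near 50 mg/L contribute about 4,700, or 99% of the total. Their leptin is average, so they pin the line almost flat. The comparison group has no such points, and clustering changes only the standard errors.

Would logging solve it? The trouble is leverage from transient CRP, rather than non-normality itself. Even after logging, these two could flatten their group's slope by roughly a third.

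Expect a positive slope in the non-maltreated children, a slope near zero in the maltreated children, and a negative interaction almost as large as the comparison slope. It may well be significant if that slope is precisely estimated, and would look like a blunted leptin response despite identical underlying relationships. I would prespecify excluding CRP above 10 mg/L, or resample those children when well, then log both analytes and report the full-sample fit as a sensitivity analysis. The interaction should then centre near zero.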